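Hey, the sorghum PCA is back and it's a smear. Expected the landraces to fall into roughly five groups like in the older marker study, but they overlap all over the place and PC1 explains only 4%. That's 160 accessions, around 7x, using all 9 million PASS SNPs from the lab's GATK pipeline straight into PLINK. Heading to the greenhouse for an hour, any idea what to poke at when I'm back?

My bet is the unpruned SNP set: rare variants, shaky 7x genotypes and long linked blocks can all blur structure, and PASS only judges sites. PC1 at 4% isn't alarming in itself. I'd go in this order:

1. Colour the existing plot by depth, missingness and sequencing batch. If a PC tracks one, the spread is partly technical.
2. Set genotypes with DP below 3 to missing, keep biallelic SNPs, and use --geno 0.2 --maf 0.05. Drop sites with over about 15% heterozygotes, which in a selfer often mark collapsed paralogues.
3. Remove accessions with over 30% missing data, and set aside unusually heterozygous ones, which may be mixtures or outcrosses.
4. Prune with --indep-pairwise 50 10 0.2 and rerun with --extract on the prune.in file. Assign unique variant IDs first, as GATK leaves dots. Plot PCs 1 to 6 by race, origin and the old groups.

If depth still drives it, use ANGSD and PCAngsd, which work from genotype likelihoods. If clusters appear but the labels are scrambled, check the sample sheet.

A smear that survives and follows geography is probably real, since sorghum races intergrade and the older study may have divided a continuum. ADMIXTURE at K from 2 to 8 would then be the fairer comparison.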